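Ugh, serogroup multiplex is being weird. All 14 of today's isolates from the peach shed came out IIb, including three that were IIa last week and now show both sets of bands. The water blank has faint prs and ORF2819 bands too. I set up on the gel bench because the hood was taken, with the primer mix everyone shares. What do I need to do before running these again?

You need fresh reagents and a clean setup area, because this is almost certainly amplicon carryover. The prs and ORF2819 bands in your blank are the IIb pattern, and adding that to a true IIa gives exactly the double pattern you saw. Discard all 14 calls, including the plausible ones.

The gel bench and its pipettes are the likeliest source. The shared primer mix comes next, whether it was contaminated earlier or today, so pull it and warn the other users. Throw out the water, master mix aliquot and tips you opened there, and make new primer mix from clean stocks in single-use aliquots.

Wipe the hood, racks and pipette exteriors with fresh 10% household bleach, leave it for 10 minutes, then rinse with water. Ethanol won't destroy DNA, and UV alone is unreliable. Use filter tips, a clean coat and pipettes that have never handled PCR product. If the hood is taken again, use a bench in another room.

Before repeating the isolates, run three water blanks with the new reagents, plus known IIa and IIb controls. Add a couple of blanks with the old primer mix, set up last. Bands only with the old mix mean it's contaminated, and others should check their recent runs. If all blanks are clean, the bench, pipettes or discarded reagents were probably responsible. If the new blanks have bands, try another room and pipettes, then reorder primers if that fails.

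Remake any templates you opened on the gel bench from single colonies, with an extraction blank alongside, since they may now carry amplicon too. Then rerun all 14 with water blanks first and last. I'd expect those three to return to IIa. If one still shows both patterns with clean blanks, restreak it and test several colonies for a mixed culture.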